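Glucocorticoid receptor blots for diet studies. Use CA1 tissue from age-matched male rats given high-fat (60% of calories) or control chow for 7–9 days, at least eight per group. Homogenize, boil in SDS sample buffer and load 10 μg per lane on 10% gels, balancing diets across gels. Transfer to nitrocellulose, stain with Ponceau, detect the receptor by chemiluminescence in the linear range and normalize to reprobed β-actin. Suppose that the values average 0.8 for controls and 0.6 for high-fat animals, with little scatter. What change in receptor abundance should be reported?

Report about 25% less glucocorticoid receptor in CA1 of high-fat rats, since 0.6/0.8 = 0.75. Give the confidence interval, with each animal as one replicate.

Detection is in the linear range and diets are balanced across gels, so the ratios can be compared directly. For a change in β-actin to create the whole difference, it would have to rise by a third per microgram of protein. That is implausible for so abundant a structural protein in hippocampus after about a week of diet, and would be apparent against the Ponceau stain already in the protocol. The result represents a fall in total receptor protein to three quarters of the control level.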